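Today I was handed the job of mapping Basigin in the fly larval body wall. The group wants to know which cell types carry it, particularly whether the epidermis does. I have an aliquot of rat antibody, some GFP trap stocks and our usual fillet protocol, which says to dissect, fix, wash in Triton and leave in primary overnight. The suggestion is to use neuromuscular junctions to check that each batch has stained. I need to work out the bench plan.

What would a dark epidermis mean under that protocol? I couldn't say. With fixation first, this antibody can show junctions and sensory neurons perfectly well and still miss epidermal Basigin. My batch check would pass while my answer was wrong. Perhaps fixation hides the epitope, though the cause isn't known.

So the essential change is to let the antibody bind before any fixative touches the tissue. I'll dissect and immediately cover the live fillet with primary for 15 minutes at room temperature. I'll begin at 1:100 in saline, leaving out detergent so the membranes stay intact. Next come three PBS rinses, 3 minutes each, followed directly by 18 minutes in 4% paraformaldehyde, gently shaking at room temperature.

The Triton has to go too, since the rat antibody is said to need Tween-20. That wouldn't bring back the epidermis on its own. I'll wash, permeabilize and block with 0.3% Tween, treating that figure as a starting guess. Then I'll add anti-HRP for dendrites and anti-Coracle for septate junctions and enclosed dendrite stretches. Secondaries, final washes and mounting stay Triton-free.

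I want fixed-first and no-primary fillets in the same session, with the microscope settings untouched between slides. I'll titrate by looking at the epidermis, where I expect cell outlines and some dendrite segments overlapping Coracle.

How else could I fool myself? Antibody might cluster the protein on living cells, and GFP might misplace it, so I want the stain and several independent traps to agree. A labeled dendrite doesn't tell me which cell owns the signal. Expressing tagged Basigin only in epidermis would address that, and epidermal knockdown would test specificity.

My report should say that I can't see intracellular pools this way. The approach rests on qualitative evidence from a single antibody, so with any other I'd try both orders and both detergents.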